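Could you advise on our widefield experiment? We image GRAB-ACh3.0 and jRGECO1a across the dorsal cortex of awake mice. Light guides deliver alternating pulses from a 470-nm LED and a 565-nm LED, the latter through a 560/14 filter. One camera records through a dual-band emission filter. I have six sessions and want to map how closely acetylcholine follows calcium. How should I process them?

Check the red frames before mapping anything. Phosphor-converted 565-nm LEDs also emit near 425 nm, where your 560/14 filter may fail to block. That violet light excites the acetylcholine sensor, and your dual-band filter passes its green fluorescence into the "calcium" frames. This can dilute red ΔF/F and inflate zero-lag correlation. Its size is not established, so measure it.

1. Compare the LED's full spectrum with the filter's out-of-band transmission.
2. Add a 450-nm longpass to the 565-nm excitation path.
3. Image a green-only mouse with and without it. A drop in the 565-nm frames beyond ordinary transmission loss reveals the leak, and means repeating your sessions.
4. With the longpass installed, image purified green protein, red protein and buffer at your powers and exposures. The red protein's blank-subtracted slope of F470 against F565 gives C.
5. If red contamination of the green frames is appreciable, compute F470 − C × F565 before ΔF/F.

Then map the correlations. Do not adjust C to abolish them, because acetylcholine and calcium really do covary.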